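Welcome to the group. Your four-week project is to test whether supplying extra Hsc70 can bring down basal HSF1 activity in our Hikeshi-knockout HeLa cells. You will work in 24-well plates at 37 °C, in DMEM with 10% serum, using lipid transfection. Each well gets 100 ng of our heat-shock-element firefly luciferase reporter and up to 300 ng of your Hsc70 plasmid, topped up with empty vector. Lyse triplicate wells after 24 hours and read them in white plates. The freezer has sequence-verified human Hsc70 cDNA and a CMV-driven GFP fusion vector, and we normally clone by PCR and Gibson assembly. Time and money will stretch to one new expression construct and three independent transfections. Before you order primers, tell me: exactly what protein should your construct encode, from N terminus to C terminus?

The obvious construct is wild-type Hsc70, with or without GFP, since extra Hsc70 ordinarily helps to repress HSF1. That expectation, however, comes from cells that can deliver the chaperone to the nucleus, where it removes active HSF1 from DNA. Hikeshi is the nuclear import carrier for Hsp70 family proteins. Although it is best known for acting during heat shock, altered basal HSF1 activity in the knockout would fit a nuclear shortage at 37 °C too. Extra wild-type protein therefore risks accumulating in the cytoplasm, and an unchanged reporter could mean either that Hsc70 cannot repress or that it never arrived. With only one construct available, it is safer to add an SV40 nuclear localisation signal, which uses importins and bypasses Hikeshi.

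The position of any addition matters. Hsc70 ends in the EEVD motif that binds co-chaperones such as HOP and CHIP, so the C terminus should stay free. GFP might also hinder the chaperone, but N-terminal fusions generally retain activity, and fluorescence will show localisation without antibodies. The empty vector should express GFP as well, and topping up keeps total DNA and CMV promoter load equal, so neither argues against the fusion.

The Hsc70 wells will also have more folding capacity than the vector wells, and firefly luciferase is itself an Hsc70 client. Light output could thus shift without a change in transcription. Parallel wells with a constitutive firefly reporter, included in each of the three transfections, would reveal this cheaply.

Repression is not guaranteed, but confidence is high that nuclear targeting gives the more informative test. The construct should encode, from N to C terminus, GFP with its start methionine and no stop codon, a GGSGGS linker, the SV40 signal PKKKRKV, a second GGSGGS linker, and human Hsc70 residues 2 to 646, ending in its native EEVD followed immediately by a stop.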